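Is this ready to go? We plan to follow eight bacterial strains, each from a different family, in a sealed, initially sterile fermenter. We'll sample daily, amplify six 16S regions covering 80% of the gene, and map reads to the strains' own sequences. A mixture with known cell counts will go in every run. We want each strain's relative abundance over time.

Best answer: People will bring up extraction and copy-number bias, but your known mixture lets you calibrate for those.

You are also asking for exact identities without reading the whole gene. That goes wrong when a possible source has a near twin whose only differences fall in the gaps. Unclustered Greengenes has so many near twins that six error-free amplicons like yours uniquely identify only about 40% of its sequences, versus 21% for V4.

Your fermenter has no such pairs. There are eight possible sources, and bacteria from different families differ at many positions across the regions you'll read. A strain may have hundreds of close relatives in a public database, but none of them is in your vessel or your reference file. Go ahead: sort reads by primer, fit the eight abundances across all six regions, and report them by strain.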